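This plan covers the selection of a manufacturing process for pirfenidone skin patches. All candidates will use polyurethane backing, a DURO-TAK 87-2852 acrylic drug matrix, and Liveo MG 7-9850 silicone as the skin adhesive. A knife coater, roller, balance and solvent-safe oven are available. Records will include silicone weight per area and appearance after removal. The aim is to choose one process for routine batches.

Cure the lead candidate's silicone directly on the dried matrix, applying it as a liquid at more than 10 mg/cm². The simpler option, laminating a finished silicone film, leaves that film behind when these patches are peeled.

Dry one matrix sheet at 80 °C for an hour and divide it. Prepare laminated and directly coated strips near 10 and 20 mg/cm², curing at 80 °C for 20 minutes. With this schedule, direct coats no heavier than 10 mg/cm² also detach, so the thick direct coat is the expected choice. Calculate loading as the weight gained by a disc divided by its area.

The deciding outcome is residue after each strip is pressed onto a glove and removed. Retain lamination only if it stays intact both there and on excised skin. If thick direct coats smear, cure the same mix at equal thickness on inert film. Correct mixing or heating if that also cures badly, and otherwise try longer matrix drying as a possible remedy. When only the thick direct coat peels cleanly, adopt it for production.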